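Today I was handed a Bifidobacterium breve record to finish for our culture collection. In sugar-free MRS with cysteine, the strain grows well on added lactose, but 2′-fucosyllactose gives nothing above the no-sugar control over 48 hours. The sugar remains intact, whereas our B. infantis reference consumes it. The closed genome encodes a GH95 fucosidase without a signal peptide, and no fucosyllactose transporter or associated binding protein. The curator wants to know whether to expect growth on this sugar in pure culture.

My first thought is whether the broth could be responsible. Some clostridia look negative on 2′-fucosyllactose in Reinforced Clostridial Medium and still consume it in yeast-Casitone, and good growth on a simple sugar gives no warning. Ordinarily that would send me to a second medium and a residual sugar assay.

A GH95 gene supports that suspicion mainly when the enzyme can reach its substrate. Either the enzyme must be secreted or a transporter must bring the sugar inside. I have the information on both routes, and this strain has neither. Since the genome is closed, the transporter is not sitting in an assembly gap. Intracellular GH95 is common in B. breve, and without uptake I would expect exactly this lack of growth and untouched substrate.

I will therefore accept the ordinary reading and order no further media. The entry will say: "No growth benefit or substrate loss in MRS with cysteine over 48 hours. The strain has a predicted intracellular GH95 but lacks the transporter, and is not expected to grow alone on 2′-fucosyllactose."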